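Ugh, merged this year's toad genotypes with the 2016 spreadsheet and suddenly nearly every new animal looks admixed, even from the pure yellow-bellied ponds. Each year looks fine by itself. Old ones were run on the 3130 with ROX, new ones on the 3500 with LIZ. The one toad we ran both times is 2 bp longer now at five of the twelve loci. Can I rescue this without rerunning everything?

Yes, very probably. Changing instrument and size standard shifts apparent allele sizes, so the software is treating identical alleles as different ones. You need a correction for each locus, and one toad is too few to establish it.

1. Plot allele frequencies by year for each locus, using the same pure ponds. You should see matching patterns displaced by 2 bp at those five loci. Check the other seven too.
2. Rerun about 8 to 16 old extracts with the current setup, covering both species and the short and long alleles, since offsets can vary with size.
3. Where the offset is constant, convert a copy of the new data to the 2016 names, probably by subtracting 2 at those five loci. Otherwise, build an allele lookup from the unrounded sizes. Check for changed primer tails, dyes or stutter calling as well.
4. Repeat the analysis. Duplicates should match, the pure ponds should look pure again, and their animals should no longer separate by year in a PCA.

If the old DNA is gone, use your repeated toad and the frequency plots, keeping only loci where they agree. Any stubborn locus can be dropped or retyped alone.

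For a quick check today, analyse just the seven apparently unshifted loci. If the odd admixture vanishes, you have your explanation.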